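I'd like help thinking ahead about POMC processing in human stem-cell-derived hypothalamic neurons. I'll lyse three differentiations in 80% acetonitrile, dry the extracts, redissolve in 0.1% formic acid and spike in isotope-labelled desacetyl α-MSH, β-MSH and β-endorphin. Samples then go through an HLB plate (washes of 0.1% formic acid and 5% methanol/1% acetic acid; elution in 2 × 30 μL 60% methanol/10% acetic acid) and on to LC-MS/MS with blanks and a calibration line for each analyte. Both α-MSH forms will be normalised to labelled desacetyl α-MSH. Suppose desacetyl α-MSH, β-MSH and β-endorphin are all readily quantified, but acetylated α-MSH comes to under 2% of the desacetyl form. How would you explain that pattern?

The neurons are most likely cleaving POMC effectively while acetylating very little of their α-MSH, which fits a hypothalamic identity.

PC1/3 and PC2, followed by carboxypeptidase E trimming and, for α-MSH, amidation, generate the three peptides you see. N-terminal acetylation is a separate step, prominent in pituitary intermediate-lobe melanotrophs, whereas the desacetyl form predominates in hypothalamus. β-MSH is expected because human POMC has the necessary cleavage site, which mice and rats lack.

Since the two α-MSH forms share an internal standard, selective loss on the HLB plate would go uncorrected. However, hiding an equally abundant acetylated form would require a recovery difference of over fiftyfold. One acetyl group makes this 13-residue peptide only modestly more hydrophobic, so both forms should stay bound through 5% methanol and elute in acidic 60% methanol. Even a twofold recovery difference would leave the true ratio below 4%, and the separate calibration lines account for differences in MS response.

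You can report desacetyl α-MSH as the overwhelmingly dominant form in these cells.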